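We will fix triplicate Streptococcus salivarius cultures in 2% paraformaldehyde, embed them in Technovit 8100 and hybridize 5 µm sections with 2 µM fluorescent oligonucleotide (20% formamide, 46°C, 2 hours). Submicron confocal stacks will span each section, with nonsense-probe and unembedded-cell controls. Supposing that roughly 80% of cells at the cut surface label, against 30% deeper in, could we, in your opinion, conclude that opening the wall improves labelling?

Cells at the surface have been cut open, but they are also nearest the probe solution, so I first asked whether the resin could simply be starving the deeper cells of probe. Technovit 8100 is a hydrophilic glycol methacrylate that takes up water and admits short oligonucleotides. Such a probe diffuses at roughly 100 µm² per second in water, and even a thousandfold slowing would let it cross 5 µm within minutes. Two hours at 2 µM leaves a wide margin, and the labelled cells deeper in indicate that probe does arrive there. Light loss over so short a depth should also be slight.

The thick peptidoglycan wall of a paraformaldehyde-fixed streptococcus, by contrast, is a familiar barrier to probes. Surface and interior cells share the same fixation, embedding and hybridization, and your stacks can distinguish the cut layer, about one cell deep, from the intact cells beneath.

So yes, with a dark nonsense control and agreement across the three cultures, 80% against 30% would support the conclusion that opening the wall improves labelling.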